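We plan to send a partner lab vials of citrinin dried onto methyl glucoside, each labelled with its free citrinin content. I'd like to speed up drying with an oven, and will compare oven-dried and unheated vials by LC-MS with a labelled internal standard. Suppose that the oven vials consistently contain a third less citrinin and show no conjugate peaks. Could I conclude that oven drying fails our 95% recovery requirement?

Missing toxin with no visible product is a pattern that often gets overinterpreted, because disappearance says nothing about where a compound went. Heated methyl glucoside can do exactly this to citrinin, for reasons unknown, and it misleads people who use the result to decide whether starch binds the toxin.

Your conclusion, though, concerns only the free citrinin in the very mixture that you'll ship. Whether the missing third was broken down or attached to something, it is no longer what the label promises, and your internal standard rules out ion suppression. So yes, run the comparison as designed, and reject the oven step if it comes out that way.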